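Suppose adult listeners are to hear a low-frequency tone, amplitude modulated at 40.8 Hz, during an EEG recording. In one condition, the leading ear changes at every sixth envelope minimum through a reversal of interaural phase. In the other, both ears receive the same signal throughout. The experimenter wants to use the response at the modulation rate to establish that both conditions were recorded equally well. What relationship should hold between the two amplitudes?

Begin with what drives the EEG. An envelope at rate m evokes an auditory steady-state response (ASSR) at m. A switch every N cycles evokes a response at s = m/N, with harmonics at 2s, 3s and so on. Harmonic N therefore lies at m exactly, whatever the epoch length. Here s = 6.8 Hz and N = 6.

Writing components as complex amplitudes, the control bin holds A plus noise. The switching bin holds A′ + H plus noise, where A′ is that condition's envelope response and H is the harmonic. Identical envelopes guarantee neither A′ = A nor H = 0, so equality does not follow.

In fact, the measured 40.8 Hz amplitude is larger on average with switching, and H may account for the excess. With m = 81.6 Hz and s unchanged, no difference is detectable.

Thus, wherever 40.8 Hz is required, examine nonharmonic noise and artifact rejection rates before faulting a recording. This experimenter needs only a quality check, and should modulate at 81.6 Hz, switch at every twelfth minimum, and pilot for matching ASSRs well above noise.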